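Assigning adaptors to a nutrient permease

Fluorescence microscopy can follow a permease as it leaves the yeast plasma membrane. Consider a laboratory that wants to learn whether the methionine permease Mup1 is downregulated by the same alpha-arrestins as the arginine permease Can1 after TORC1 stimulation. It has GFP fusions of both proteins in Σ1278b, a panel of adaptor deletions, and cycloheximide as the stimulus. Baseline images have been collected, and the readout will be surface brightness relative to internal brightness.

The growth medium determines whether the deletions are informative. Establish the Can1 reference in minimal medium at pH 6.1, with 10 mM ammonium sulfate supplying all the nitrogen. Exclude arginine, lysine and histidine, since substrate transport can recruit Art1. For Mup1, exclude its substrates too, notably methionine. Correct auxotrophies genetically.

Induce each fusion from a galactose promoter, add 3% glucose for an hour, and then give 50 µg/mL cycloheximide for three hours. Divide mean membrane intensity by mean internal intensity and compare with untreated cells. For Can1, the decrease requires Bul1/2 and barely depends on Art1.

Beginners often choose proline to lower resting TORC1 activity. This is unnecessary, because cycloheximide stimulates TORC1 even on ammonium. It also produces false negatives, since limited evidence shows that cycloheximide then internalises Can1 with all three adaptors absent. Where proline is required, make ammonium the stimulus and use ypt6Δ cells to prevent return to the surface.

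Mup1 need not behave like Can1. Pilot its deletion panel on both nitrogen sources, and state the requirements for each. Permeases that ammonium itself removes, such as Gap1, are unsuitable for this procedure.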